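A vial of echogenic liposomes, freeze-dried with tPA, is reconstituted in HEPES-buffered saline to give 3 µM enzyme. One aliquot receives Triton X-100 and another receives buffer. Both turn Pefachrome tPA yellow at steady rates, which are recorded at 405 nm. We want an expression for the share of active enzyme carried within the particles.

Let exposed tPA contribute rate x and enclosed tPA rate y. When the peptide reaches both, intact and lysed samples each give x + y, so subtracting them erases y. Excess PAI-1 reaches only exposed enzyme, removing x. Therefore:

**Percent enclosed = 100y/(x + y) = 100 × (intact rate with PAI-1)/(intact rate without it).**

The apparently failed inhibition is thus the answer. Verify that lysing before adding PAI-1 removes nearly all activity. Findings on peptide access vary between labs, so test yours: if lysis raises activity beyond Triton's effect on free tPA, this formula may read low.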